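Does waiting longer always give a clearer result? Ask someone who monitors fish tanks. Traces of antibiotics gradually alter the bacteria in the water, but soon after dosing stops the difference can be hard to detect, possibly because water exchange carries it away. The fish's skin bacteria, meanwhile, remain altered.

Brain imagers meet something similar when they trace nerve pathways with manganese. After a tiny injection into mouse cortex, distant targets can light up on MRI within hours and dim by the following day, probably because the source empties while removal continues. In both fields, a late observer sees only what has lasted.

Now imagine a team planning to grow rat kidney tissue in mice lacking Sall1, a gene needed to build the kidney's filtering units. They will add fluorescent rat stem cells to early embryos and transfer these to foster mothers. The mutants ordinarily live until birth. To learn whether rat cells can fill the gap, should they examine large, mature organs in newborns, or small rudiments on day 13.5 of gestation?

Pregnancy can erase evidence too, by eliminating the embryos that carry it. In another kidneyless mouse, lacking Osr1, rescue requires about 30–40% rat cells, measured in the tail. Embryos so rich in rat cells reportedly survive no later than day 14.5, probably because of heart defects. Newborns could thus represent only the failures, however long the mutation itself permits survival. For Sall1 this remains a suspicion, since the mutation also leaves rat cells a narrower vacancy to fill.

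The team should choose day 13.5, genotype each embryo, and compare its kidney count with the percentage of fluorescent cells in its tail. Missing kidneys say little unless some mutants reach 30–40%. And unlike a fading scan signal, a rudiment can be lifted out and kept. Five to seven days on a filter, in DMEM medium with 10% serum, should reveal whether it can develop filtering units.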